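When you use Nrf2 to lower α-synuclein in cultured mouse cortical neurons, the standard activator tBHQ is an unreliable test of the pathway. These neurons epigenetically repress Nrf2, and trichostatin A (TSA) relieves the repression. Yet even after TSA, 10 µM tBHQ does not detectably lower over-expressed α-synuclein. TSA followed by 250 nM CDDO-TFEA does lower it, through Nrf2. Stopping at tBHQ would make you dismiss a pathway that works.

**What is known of why**

tBHQ induces the stress gene Jun independently of Nrf2, and kills neurons at 10 µM and above. CDDO-TFEA at 250 nM induces the Nrf2 target Srxn1 in astrocytes as strongly as 50 µM tBHQ, and on its own causes neither Jun induction nor neuronal death over short exposures.

Why tBHQ fails is unsettled. Its own oxidative stress may cancel the benefit, or 10 µM may simply activate Nrf2 too weakly. It is reported to induce Nrf2 targets after TSA, but don't assume that this activation is sufficient. Jun is useful for screening toxicity, but isn't an established predictor of α-synuclein lowering.

**What to do**

Use TSA and then CDDO-TFEA, since neither works alone in these neurons. A working schedule is 1 µM TSA for 8 hours, then 250 nM CDDO-TFEA for 24 hours. In fibril-seeded neurons, expect aggregate staining to fall by about half, with endogenous soluble α-synuclein spared.

Confirm that TSA raises Nrf2 mRNA, for which a 16-hour exposure works, and that the combination induces the targets Hmox1 and Nqo1. Do this in astrocyte-free cultures, because astrocytes induce Nrf2 targets even when the neurons beside them do not respond. Include single-drug and Nrf2-knockout controls.

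To find a tolerated dose in your cells, titrate the activator, reading Nrf2 activation by Srxn1 expression in astrocytes, and Jun and survival in astrocyte-free neurons. To judge another activator, run it beside CDDO-TFEA after TSA, measuring α-synuclein itself along with target induction, Jun and survival.

**Limits**

These effects hold for short treatments of embryonic mouse cortical cultures in trophically deprived medium. Astrocytes differ: 10 µM tBHQ lowers their over-expressed α-synuclein without TSA. It isn't established how the two activators compare on α-synuclein at matched Nrf2 activation, how well neurons tolerate either combined with TSA, or what happens in human or dopaminergic neurons. Run the checks whichever neurons and medium you use.

**The decision**

Keep an activator that lowers α-synuclein without harming your neurons. If α-synuclein stays flat, confirm de-repression and try CDDO-TFEA before concluding anything about Nrf2.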